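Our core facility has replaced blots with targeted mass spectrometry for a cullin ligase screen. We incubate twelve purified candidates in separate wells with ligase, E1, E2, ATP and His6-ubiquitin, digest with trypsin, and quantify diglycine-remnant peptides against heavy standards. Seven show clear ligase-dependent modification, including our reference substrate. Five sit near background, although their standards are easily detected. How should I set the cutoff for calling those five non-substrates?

No cutoff can support that call until you retest with untagged ubiquitin. Digestion separates the tag from the peptides you measure, but it was present during conjugation. There, His6 can sharply reduce modification of some substrates while your reference reacts normally. Heavy standards cannot correct for product that never formed.

Set up paired wells for the five weak candidates and the reference, with equal concentrations of untagged or His6-ubiquitin. Change nothing else, including the E2, and give each form a ligase-free blank. Collect early and late samples. Untagged ubiquitin leaves the same remnant, so your acquisition method still works. Compare blank-subtracted initial rates within each pair.

- Selective recovery of weak candidates means the screen was skewed, so rerun all twelve with untagged ubiquitin.
- A comparable rise in the reference points to a general problem with the tag or preparation.
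- No recovery directs you to E2 choice, folding, binding or missing priming modifications.

The seven positives stand, although their order is provisional. This effect is sparsely documented, so only your paired wells can show whether it matters here.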